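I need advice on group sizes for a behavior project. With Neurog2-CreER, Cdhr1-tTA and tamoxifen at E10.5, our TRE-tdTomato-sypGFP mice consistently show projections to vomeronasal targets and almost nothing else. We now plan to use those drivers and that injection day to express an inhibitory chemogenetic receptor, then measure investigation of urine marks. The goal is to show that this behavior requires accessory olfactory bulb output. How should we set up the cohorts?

Before sizing cohorts, find out which neurons you would silence. Your reporter shows main bulb mitral cells poorly, and early induction can capture them too. The receptor transgene may express well in those cells, so reduced investigation could reflect impaired ordinary smell. Consistency across mice offers no protection, because they all carry the same reporter.

1. Give your current cross tamoxifen at E12.5, the peak for mitral tagging. If their axons are still missing, your existing images cannot exclude them.
2. Repeat the E10.5 injection with ROSA26-TRE-mGFP, changing nothing else. Look for piriform fibers that trace back to labeled mitral cells, and rule out local sources.
3. Check recombination in both parts of the bulb with a directly Cre-dependent nuclear reporter.
4. Stain for the receptor itself in pilot animals, since it may have its own expression bias.

If main bulb neurons are included, restrict the manipulation another way, such as verified local delivery, or frame the experiment as silencing early-born bulb neurons. Then estimate group sizes for that design.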